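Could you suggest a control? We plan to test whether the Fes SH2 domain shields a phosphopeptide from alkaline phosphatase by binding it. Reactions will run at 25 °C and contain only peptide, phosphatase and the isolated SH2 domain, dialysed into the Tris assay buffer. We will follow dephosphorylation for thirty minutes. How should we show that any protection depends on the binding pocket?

The usual concern would be phosphate carried over from purification inhibiting the phosphatase, but your dialysis removes it.

The natural control is to mutate the pocket arginine, and a mutation can mislead when it knocks out a second function that feeds the same readout. In whole Fes, this one might disturb the surface through which the SH2 domain activates the kinase, which would make binding look more necessary than it is. That requires a kinase domain to be activated, however, and your tubes contain none.

So make the standard arginine-to-methionine mutant, confirm folding and loss of binding as usual, and compare it with wild type at equal concentration. If protection disappears, attribute it to the pocket.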